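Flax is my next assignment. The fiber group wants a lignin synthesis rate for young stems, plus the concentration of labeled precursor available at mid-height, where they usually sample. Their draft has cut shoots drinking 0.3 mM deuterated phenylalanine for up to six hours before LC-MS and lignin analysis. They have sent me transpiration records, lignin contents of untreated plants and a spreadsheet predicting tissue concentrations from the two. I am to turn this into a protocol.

Before anything else, I must map the label in consecutive 2 cm segments upward from the cut, measuring labeled and unlabeled Phe in each. That pilot decides both the tissue and the standards.

In cut Arabidopsis, the lignifying base behaves as a strong sink, and tissue above the first 2 cm carries about 20–30 times less free label although native pools are level. If flax does likewise, mid-height is a poor place to measure flux. The mechanism is inferred and the evidence comes from one species, so I have to check.

The spreadsheet cannot settle it. Uptake rate × time × feed concentration only limits how much label could be present. Untreated plants probably understate consumption, since supplying Phe appears to accelerate lignification, and counting the remainder as free Phe can be wrong by two orders of magnitude.

For the pilot and the main run, I will cut shoots under water, leave their leaves on, feed in Murashige and Skoog medium, and rinse segments at harvest. Leaves and any buds will be extracted separately.

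Mid-height standards will start centered on one-twentieth of the basal labeled value. A base near 80 nmol/g would suggest a center of 4 and a span of about 0.2–100, to be adjusted against a real extract. The curve must cover unlabeled Phe too.

If the decline is confirmed, I will pool about ten basal 2 cm pieces per replicate at each harvest time. Flux will be the slope of labeled monomers released from lignin against time, multiplied by our measured flax ratio of total lignin to released monomers.

I will also plot pool sizes beside labeled/(labeled + unlabeled), since a steady fraction can hide a growing pool. Finally, I will repeat at another dose and compare rates and monomer ratios. Until those agree, I can report only a rate for fed basal tissue.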